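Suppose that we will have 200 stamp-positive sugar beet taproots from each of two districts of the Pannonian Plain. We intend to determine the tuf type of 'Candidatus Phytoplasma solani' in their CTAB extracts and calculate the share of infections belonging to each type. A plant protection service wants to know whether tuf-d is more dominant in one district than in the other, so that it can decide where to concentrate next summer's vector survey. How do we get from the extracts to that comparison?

Start from how a root enters the calculation. It must be infected, yield a tuf product and give a readable digest. Stamp establishes the first condition, but the second is a severe filter. Standard nested PCR, Tuf1f/Tuf1r followed by fTufAy/rTufAy, produces little or no product from close to half of such roots.

Let N be the number infected, T the number typed and D the number typed as tuf-d. The true tuf-d share lies between D/N, if no untyped root carries it, and (D + N − T)/N, if they all do. The width of this range is (N − T)/N, which is simply the untyped fraction. Quoting D/T alone assumes that the missing roots resemble the rest, and with the cause of failure unexplained, that is not assured.

If the standard assay types 55%, then T is 110 and the range spans 45 percentage points, enough to hide a large difference between districts. Collecting more roots would not narrow it. Recovering the failures does, and the procedure follows from that.

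1. Order both primer systems, run the standard assay, and keep its clear products.
2. Take every weak or negative extract through fusAF1/tufBR1 and then fusAF2/tufBR1. Expect about nine in ten to be recovered. For planning, that means 81 of the 90 failures, raising T to 191 and shrinking the range to 4.5 points.
3. Digest each product with HpaII and, in another tube, with TaiI.
4. Read the digests on 8% polyacrylamide against tuf-a, tuf-b and tuf-d references, and pool the calls from both PCR systems.
5. Keep the remaining failures in N as partial genotypes, and calculate each district's share and bounds from its actual counts.

Direct the vector survey by these completed figures, favouring one district only if the gap exceeds what the untyped roots and sampling error could explain.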